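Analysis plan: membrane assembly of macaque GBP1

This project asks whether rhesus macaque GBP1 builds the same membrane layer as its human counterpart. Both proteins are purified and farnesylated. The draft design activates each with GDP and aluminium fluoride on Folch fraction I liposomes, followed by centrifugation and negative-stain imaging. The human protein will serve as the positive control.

Activated human GBP1 can shelter its farnesyl groups in either a bilayer or its own soluble polymers, and the lipids determine which dominates. Folch yields mainly free discs and stacks, so the drafted positive control would pellet while coating very little.

We will therefore compare the proteins on brain polar lipid extract, with plain Folch and Folch plus 25% cholesterol as secondary conditions. We will not add phosphatidylserine or PI(4,5)P2, since extra charge does not rescue binding.

Binding will be scored by FRET from Alexa Fluor 488 near the C-terminus to 0.5% rhodamine-PE. With excitation at 495 nm and direct acceptor emission subtracted, I590/(I590 + I520) must rise on activation. Images must also show a fringe tracing the vesicle, about 28 nm thick for human GBP1. Discs near 59 nm and striped stacks that match a lipid-free control will be classed as polymers.

The human preference has limited support and mixed results elsewhere, so we will confirm it with our lipids. The macaque preference will be measured without assuming it is the same.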